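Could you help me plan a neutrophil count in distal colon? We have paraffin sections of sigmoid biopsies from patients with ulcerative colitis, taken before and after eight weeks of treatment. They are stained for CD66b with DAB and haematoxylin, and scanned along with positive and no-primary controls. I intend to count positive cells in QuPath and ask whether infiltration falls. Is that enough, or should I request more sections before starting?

Your existing slides are suitable. The setting in which a standard neutrophil stain seriously misleads is mouse colon stained for Ly6G. Distal colonocytes express that protein themselves, so an independent marker and epithelial exclusion are needed. Your biopsies come from humans, who have no direct Ly6G orthologue, and you can go ahead with your CD66b count.

1. Code the slides so that whoever scores them does not know the patient or visit. Confirm from the records that each pair came from the same site.
2. Review the controls. The positive tissue should show clear cellular staining, and the no-primary section should be clean.
3. Outline the evaluable mucosa, leaving out folds, crushed edges and loose debris. Apply the same rules to both visits, and record ulcers separately.
4. Set cell detection and the DAB threshold on a few slides spanning mild to severe disease. Compare the detections with manual counts, then lock the settings.
5. Inspect a selection of positive cells for segmented nuclei. CD66b also labels eosinophils, so refer to the routine H&E where they are plentiful, as you would in any count with this marker.
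6. Run the full set. Review crypt abscesses by eye, because software tends to merge tightly packed cells. Keep neutrophils lying within the epithelium in the count, as they are an important feature of active disease.
7. For each patient and visit, divide total neutrophils by the total mucosal area examined, noting any marked oedema. Pool multiple biopsies from the same visit into one value.
8. Compare visits with a paired analysis, treating the patient as the unit, and report the change with its confidence interval.

You do not need to request further sections unless a slide is damaged or its staining run failed the controls.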